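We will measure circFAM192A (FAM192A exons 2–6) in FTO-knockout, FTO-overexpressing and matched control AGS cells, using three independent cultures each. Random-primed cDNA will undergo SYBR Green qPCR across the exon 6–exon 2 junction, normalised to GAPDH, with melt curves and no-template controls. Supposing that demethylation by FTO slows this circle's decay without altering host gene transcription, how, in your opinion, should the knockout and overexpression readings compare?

Your primers face away from each other on genomic DNA and ordinary linear mRNA, so neither should amplify exponentially. Template switching during reverse transcription could mimic the junction, but if the circle were roughly 1% of host RNA, even one false junction per 10,000 linear copies would supply only 1% of your signal. That is unlikely to alter the comparison.

Dilution by growth matters more, because circles are often long-lived and AGS cells double roughly daily. Abundance reflects production divided by the sum of the decay and dilution rates. With an illustrative 24-hour half-life, each rate is about 0.03 per hour. Doubling decay would then leave two-thirds of the control level, halving it would give 1.3-fold, and abolishing it would give only twofold. This compresses the differences without reversing them, unless the lines grow at substantially different rates. Overexpression could also add little if endogenous FTO already removes most of the relevant methylation.

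I would expect the knockout to read below its control (higher GAPDH-normalised Ct) and the overexpressing cells to read above theirs (lower normalised Ct). The shifts may be modest, roughly half a cycle to one cycle, with overexpression probably giving the smaller change.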